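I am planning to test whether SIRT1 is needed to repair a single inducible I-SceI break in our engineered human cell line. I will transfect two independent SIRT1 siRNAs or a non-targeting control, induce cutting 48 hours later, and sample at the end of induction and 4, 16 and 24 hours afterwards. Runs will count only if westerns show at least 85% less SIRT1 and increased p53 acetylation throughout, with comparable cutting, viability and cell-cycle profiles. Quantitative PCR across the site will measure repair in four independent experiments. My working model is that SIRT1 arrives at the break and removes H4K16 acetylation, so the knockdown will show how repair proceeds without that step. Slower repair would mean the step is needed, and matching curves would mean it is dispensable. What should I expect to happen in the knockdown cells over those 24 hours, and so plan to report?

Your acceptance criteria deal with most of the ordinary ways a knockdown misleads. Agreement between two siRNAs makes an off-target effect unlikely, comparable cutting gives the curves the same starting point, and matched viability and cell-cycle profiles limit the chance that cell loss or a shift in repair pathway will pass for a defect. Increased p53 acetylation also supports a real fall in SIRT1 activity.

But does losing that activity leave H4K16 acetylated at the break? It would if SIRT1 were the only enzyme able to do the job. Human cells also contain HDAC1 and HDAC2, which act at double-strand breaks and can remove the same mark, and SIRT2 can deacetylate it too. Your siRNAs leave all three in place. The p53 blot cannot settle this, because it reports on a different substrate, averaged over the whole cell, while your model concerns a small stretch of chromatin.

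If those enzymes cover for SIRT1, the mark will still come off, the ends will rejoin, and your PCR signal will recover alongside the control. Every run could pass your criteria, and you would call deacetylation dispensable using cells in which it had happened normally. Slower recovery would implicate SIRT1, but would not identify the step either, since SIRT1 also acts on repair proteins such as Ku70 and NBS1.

The smallness of that stretch of chromatin also means that no substitute enzyme may be needed. An 85% knockdown can leave thousands of SIRT1 molecules, and a single break might require only a few. If recruitment concentrates the survivors there, the very step you meant to remove could proceed in cells with an excellent western.

I would plan for repair close to the control, with residual SIRT1 possibly accumulating at the site and removing the mark after a delay. The extent and timing can only be measured, so run the experiment with chromatin immunoprecipitation for SIRT1 and for acetylated H4K16 relative to total H4. Sample control and knockdown cells before cutting and through to 24 hours, and amplify beside the cut so that broken molecules count. Occupancy will help you distinguish leftover SIRT1 from cover by other enzymes, which the mark alone cannot do.

Unless SIRT1 stays near background at the break and the acetylation remains high, report matching curves as unchanged repair under partial depletion, leaving the requirement open. If it still gets there, answering your question will take a knockout or degron with the same local measurements.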